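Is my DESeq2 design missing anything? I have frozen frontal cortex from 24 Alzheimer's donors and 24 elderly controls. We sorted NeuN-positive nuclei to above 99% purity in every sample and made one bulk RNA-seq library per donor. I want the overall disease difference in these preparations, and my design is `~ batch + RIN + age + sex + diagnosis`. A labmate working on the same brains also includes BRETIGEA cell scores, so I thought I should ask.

Your design is appropriate as written.

Those scores are useful when RNA comes from whole cortex, where each specimen contains a different blend of neurons, glia and vessels. In that setting you have to decide which estimates deserve a place in the model. BRETIGEA's oligodendrocyte progenitor markers scarcely agree with each other, so one normally keeps the other five types after checking marker correlations and stability under random marker draws.

You sorted the nuclei before making the libraries, and every preparation is almost entirely neuronal. The broad mixture those scores describe has already been physically removed. The software would still print six scores, but they would not represent six cell abundances, and the neuronal score could absorb some of the disease signal you want.

Supply raw counts to DESeq2, filter out genes with very few reads, and run your stated design after the usual checks for outliers and confounding between batch and diagnosis. Extract the Alzheimer's versus control contrast with adjusted p-values. Report it as a difference in nuclear RNA across the pooled NeuN-positive population, which includes several neuronal subtypes.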